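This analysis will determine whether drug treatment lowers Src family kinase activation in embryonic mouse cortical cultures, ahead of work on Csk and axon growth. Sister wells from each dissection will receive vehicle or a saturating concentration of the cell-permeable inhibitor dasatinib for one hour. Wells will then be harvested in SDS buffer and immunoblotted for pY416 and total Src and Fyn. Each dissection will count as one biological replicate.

Dasatinib enters cells and inhibits the kinases directly, reaching both internal and plasma membrane pools. Enrichment by surface biotinylation is useful when a local response, such as that following Csk knockdown, may be obscured by unaffected kinase elsewhere. No such spared pool is expected here, so we will analyze whole lysates.

We will quantify unsaturated bands, divide pY416 by total kinase, and express each treated value relative to its sister vehicle well. Log ratios will be tested against zero, and we will report the geometric mean fold change with its 95% confidence interval.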